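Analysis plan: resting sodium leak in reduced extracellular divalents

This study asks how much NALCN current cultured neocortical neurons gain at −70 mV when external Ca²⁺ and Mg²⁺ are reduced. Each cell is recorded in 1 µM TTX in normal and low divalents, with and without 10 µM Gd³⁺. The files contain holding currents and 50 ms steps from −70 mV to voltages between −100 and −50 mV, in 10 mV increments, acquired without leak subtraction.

The primary estimate will be taken at −100 mV and scaled to rest. Reduced divalents can recruit a voltage-dependent, Gd³⁺-sensitive outward current that offsets NALCN near −70 mV, so a direct reading may show as little as a third of the gain. A larger sample would not correct this bias.

1. We will average the final 5 ms of every step.
2. For each cell and voltage, we will compute D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
3. We will flag contamination if D reverses well below 0 mV, or if subtracted traces show outward current that activates and inactivates at −60 to −50 mV. This current is unidentified and the evidence for it is limited, so its presence will be checked. If D is linear and projects to zero near 0 mV, the direct reading will suffice.
4. Taking NALCN reversal as 0 mV, we will confirm that D(V)/V levels off at the most negative steps. Otherwise, we will classify the estimate as unresolved and try more negative steps in further recordings.
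5. We will calculate the resting gain from the ratio of driving forces, giving 0.7 × D(−100). No line will be fitted through contaminated voltages.
6. We will inspect hyperpolarizing steps for decaying inward current, which would cast doubt on the scaling. Neither steady traces nor a plateau proves constant conductance up to rest.
7. We will report the scaled estimate beside the measured D(−70). Their difference represents the opposing current only if NALCN is ohmic.

The estimate will be described as approximate and will not be treated as an upper bound. NALCN in cell lines can lose conductance with hyperpolarization, and similar behavior here could leave our value nearly threefold too low. Conversely, other Gd³⁺-sensitive currents could inflate it, so firm attribution will require knockdown or knockout.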